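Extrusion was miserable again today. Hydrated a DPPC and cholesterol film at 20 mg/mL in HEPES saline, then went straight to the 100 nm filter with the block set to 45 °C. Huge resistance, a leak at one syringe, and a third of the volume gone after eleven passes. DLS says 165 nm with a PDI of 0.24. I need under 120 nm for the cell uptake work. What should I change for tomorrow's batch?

Go hotter and step down in pore size. Most likely the lipid was too cool: DPPC melts at 41 °C, the syringes run cooler than the block, and cholesterol keeps the bilayer stiff. The resulting pressure probably caused the leak.

1. Hydrate a thin, thoroughly dried film at 60 °C for 30 to 60 minutes with preheated buffer, vortexing periodically. Use 10 mg/mL to reduce resistance.
2. Freeze and thaw five times between liquid nitrogen and a 60 °C bath, if your cargo tolerates it, to break up multilayered vesicles.
3. Inspect the leaking syringe and its seals, fit fresh membranes and supports, and test with buffer. If that leaks, reseat or replace the part before risking lipid.
4. Set the block to 60 °C and let the loaded syringes warm for ten minutes.
5. Make 11 slow passes through 200 nm, then 21 through 100 nm, finishing in the opposite syringe. If the first pass fights back, start at 400 nm.

Aim for a PDI near 0.1, and check a diluted aliquot by DLS while the extruder is still hot. A 100 nm membrane often gives 110 to 130 nm, so have 80 or 50 nm membranes ready for another 11 passes. If the PDI stays above 0.2, or resistance suddenly vanishes, suspect a torn membrane and replace it.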